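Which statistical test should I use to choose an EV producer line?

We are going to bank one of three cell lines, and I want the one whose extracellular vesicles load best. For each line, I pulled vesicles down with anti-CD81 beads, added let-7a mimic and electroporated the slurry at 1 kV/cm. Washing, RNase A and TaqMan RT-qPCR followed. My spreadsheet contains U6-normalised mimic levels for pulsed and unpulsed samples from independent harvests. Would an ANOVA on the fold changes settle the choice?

An ANOVA on those values could pick the wrong line. Capture beads hold on to mimic even after washing and RNase A, inflating apparent content and compressing fold changes toward one. Bead coverage also affects adsorption, so lines with different vesicle yields may have different backgrounds. More enzyme barely helps, and repeated washing loses vesicles. Repeat the measurement with the beads blocked before cargo is added.

1. Take up each batch of washed EV-beads in about half its final volume of electroporation buffer.
2. **Add poly(A) carrier RNA to 25 µg/mL and allow 5 minutes at room temperature.** Do not wash it out. Stem-loop TaqMan tolerates it, although assays using poly(A) tailing need a compatibility check.
3. Make up the volume, then bring the mimic to 10 ng/µL.
4. Test every line at 0, 1 and 3 kV/cm, as the highest field may load more. In 0.2 cm cuvettes, use 0, 200 and 600 V. Use brief pulses after ruling out arcing with plain buffer.
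5. Transfer straight into 5 mM EDTA and chill on ice for 45 minutes.
6. Do one magnetic wash in Tris-EDTA containing 200 µg/mL RNase A, followed by 20 minutes of rotation in a fresh portion at room temperature.
7. Extract, assay and compute E_let-7a^ΔCt_let-7a / E_U6^ΔCt_U6. Each E is the amplification factor per cycle, and each ΔCt is unpulsed minus pulsed. All samples being compared must share the same blocking and storage.

These conditions come from limited evidence, so confirm for each line that unpulsed signal drops with carrier and enrichment increases with field. Add EV-free beads normalised to a spike-in, remembering that bare beads overstate adsorption. Use detergent plus nuclease to distinguish enclosed cargo from resistant aggregates.

Then run your ANOVA on log enrichment at a common field. Inspect the unpulsed levels too, since remaining background and native let-7a can still shift the ranking.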